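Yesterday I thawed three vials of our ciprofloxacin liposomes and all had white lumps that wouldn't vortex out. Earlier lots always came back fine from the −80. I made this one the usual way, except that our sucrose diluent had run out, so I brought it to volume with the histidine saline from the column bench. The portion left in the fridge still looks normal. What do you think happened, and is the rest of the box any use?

Almost certainly the liposomes fused during freezing and thawing because they had too little sucrose around them. Sucrose keeps vesicles apart and protects the membranes as ice forms. Saline gives no such protection, and the salt concentrates in the remaining liquid, which encourages aggregation and leakage. The normal fridge portion suggests the preparation itself was sound.

I wouldn't use the rest of the box for anything that depends on size, release or dose. With three out of three affected, the others will be the same, and adding sucrose now won't reverse fusion. Some of the white material may also be ciprofloxacin that has leaked and crystallized, since it is poorly soluble near neutral pH. Under a microscope, drug tends to appear as needles and lipid as rounded clumps. If the material is precious, you could re-extrude above the lipid transition temperature, remove free drug and reload, but a fresh batch is usually less work.

Keep the fridge portion unfrozen and check its size, encapsulation and pH. If these match earlier lots, use it. If you need to freeze it, first exchange it into your usual sucrose diluent by dialysis or a desalting column, which also removes the salt.

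To confirm the cause, freeze one small aliquot as it is and another after that exchange, then thaw both the next day and compare size and free drug. If only the saline one clumps, you have your answer. If both do, check the sucrose concentration and look for a change in lipid lot or freezing procedure.

For the next batch, return to the original diluent and match the sucrose to lipid ratio of your good lots. Thaw one test vial before freezing the rest, and if the diluent runs out again, hold the batch in the fridge until you've made more.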